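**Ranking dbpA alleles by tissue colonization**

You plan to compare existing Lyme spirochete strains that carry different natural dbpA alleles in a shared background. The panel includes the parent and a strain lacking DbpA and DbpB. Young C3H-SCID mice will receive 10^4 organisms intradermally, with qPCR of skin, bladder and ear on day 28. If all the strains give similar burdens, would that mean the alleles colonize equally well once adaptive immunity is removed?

**Possible cause.** The inoculum may be too large to distinguish the strains. A dose of about 10^4 clearly exposes the DbpA/DbpB mutant's defect in normal mice, but in SCID mice the mutant can equal its parent at that dose and fall behind at about 10^3. Support for this dose dependence is informal, and whether natural alleles are masked in the same way is unknown. The adhesin does matter without adaptive immunity: at 10^3, functional DbpA improves colonization of SCID mice, while a non-binding version does not. If your assay cannot tell the deletion strain from its parent, a tie between alleles says little.

**Check and correction.**

1. Before running the panel, set up four small SCID groups, covering the parent and the deletion strain at 10^4 and at 10^3. Use the route, age and mouse background intended for the main experiment.
2. Measure day-28 burdens in your chosen tissues, and record how many mice in each group are infected.
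3. Count a dose as suitable only if the parent infects dependably and the deletion strain is clearly lower. Sporadic parent infection means that the dose is too low.
4. Include the allele strains at both doses if numbers allow. Their differences may be smaller than the effect of a deletion, so separation of the controls does not guarantee that you can rank them.
5. If you also want to estimate the immune contribution, give normal and SCID mice identical doses and test the strain-by-host interaction. This needs extra animals, and its resolving power here is unproven.

**Decision.** Stay at 10^4 if the controls separate at both doses. Run the whole panel at 10^3 if they separate only there. If they separate at neither, repeat the pilot closer to the parent's infectious threshold before calling any alleles equivalent.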